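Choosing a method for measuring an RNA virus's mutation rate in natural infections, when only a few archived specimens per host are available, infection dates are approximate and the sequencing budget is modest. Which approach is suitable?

I'd use the lethal mutation method. Premature stop codons in essential genes are mostly purged each generation, so the frequency of new ones approximates the mutation rate per cell infection, without needing dates or serial samples.

Amplify 1 to 2 kb of an essential gene with high-fidelity enzymes. Some stops persist, probably helped by intact genomes in the same cell, so count identical stops once per host across all specimens. Don't collapse automatically in deep sequencing or at host-editing hotspots, where stops recur independently. Screen for editing first and analyse those sites separately. Divide the stop count by the number of opportunities for a single substitution to create a stop across all sequenced genomes, then multiply by three for a per-site rate. Aim for several million bases overall, pooling hosts.

Reverse transcription errors can rival the signal, so process a control transcript alongside and treat the estimate as an upper bound. Multiplexed amplicon sequencing with unique molecular identifiers removes most PCR and sequencing errors affordably, while limiting dilution suits low titres. Molecular clock methods are better if you want the substitution rate.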